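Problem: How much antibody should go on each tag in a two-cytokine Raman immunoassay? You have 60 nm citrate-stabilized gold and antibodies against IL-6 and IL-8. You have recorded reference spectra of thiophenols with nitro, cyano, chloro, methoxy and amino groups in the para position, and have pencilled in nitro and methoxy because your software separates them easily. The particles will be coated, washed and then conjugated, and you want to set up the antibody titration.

Replace the methoxy reporter before titrating. It can cost you most of that tag during the wash, so you would be fitting the antibody dose to an unknown amount of surviving gold.

Citrate gold stays dispersed through its negative charge, which thiols weaken by displacing citrate. Electron-withdrawing substituents preserve much of that charge. Donors such as methoxy, hydroxy and amino cause aggregation despite being polar. Good spectral separation gives no warning of this.

1. Rank the candidates by the Hammett constant σp, which is positive for withdrawing groups. The order is nitro (0.78), cyano (0.66), chloro (0.23), methoxy (−0.27) and amino (−0.66).
2. Take the highest-ranked pair with distinguishable bands. Here that is nitro at 1336 cm⁻¹ and cyano at 2225 cm⁻¹.
3. For each fresh tag, buffer 1 mL of colloid (2.6 × 10¹⁰ particles) to 2 mM borate, pH 8.5. Carry an uncoated control through the same handling.
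4. Add 2 µL of 2 mM reporter in acetonitrile. Include dithiobis(succinimidyl propionate) now if the antibody is to be attached covalently.
5. Vortex, then rotate for five minutes at room temperature.
6. Centrifuge for ten minutes at about 5,500 rpm, adjusted for your rotor, and resuspend in 1 mL of 2 mM borate.
7. Check stability at this point, since marginal coatings may fail only when spun. The colloid should be red and match the control's absorbance near 539 nm. Reject a violet batch or one with black sediment. Prefer zeta potentials close to the uncoated value of about −50 mV. Sizing alone misses settled aggregates, while drying for electron microscopy creates aggregates.
8. Titrate antibody on the batches that pass.

Expect trouble below a σp of roughly −0.2. That boundary rests on limited evidence, so repeat step 7 whenever you change dose, pH or particle size.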